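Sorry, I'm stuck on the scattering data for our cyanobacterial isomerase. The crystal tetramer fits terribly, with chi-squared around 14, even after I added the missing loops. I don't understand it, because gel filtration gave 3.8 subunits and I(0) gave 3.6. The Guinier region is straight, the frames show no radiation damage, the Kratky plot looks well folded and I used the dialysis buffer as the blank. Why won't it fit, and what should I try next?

My best bet is that your sample isn't all tetramer. Gel filtration depends on shape and dilutes the sample, while I(0) gives an average mass and inherits concentration errors, so a hexamer or a mixture can read near four on both. Your checks make damage, unfolding and a bad blank unlikely, but don't exclude a mixture.

1. Fit the whole curve in OLIGOMER with dimers, tetramers and hexamers, using AlphaFold Multimer for candidates absent from the crystal. Confirm the species by native mass spectrometry or mass photometry (above about 40 kDa). Use several concentrations, since both usually run more dilute than SAXS. Rg and I(0)/c falling on dilution also suggest dissociation.
2. Compare your sequence with the crystallised one, since strains differ and an extra cysteine can occasionally change the assembly. Run SDS-PAGE with and without reductant, and if you see linked dimers, compare native masses with and without DTT.
3. You may have the wrong tetramer from the lattice, since the deposited assembly can include a packing contact. Generate alternatives from symmetry mates with PISA or EPPIC, add tetramers from homologues and AlphaFold, and fit each in CRYSOL or FoXS.
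4. The tetramer may open or twist in solution, especially if the crystal contained a ligand or metal that your sample lacks. Once the mass is confirmed, try SREFLEX, or rigid-body refinement of the dimers in SASREF or CORAL with symmetry maintained. Remeasuring with the ligand would test this directly.
5. Tags or disordered termini may still be missing, and four copies add up. Check the model against the whole construct and add them as flexible chains.

Start by comparing the experimental Rg and P(r) with the model's, then look at the residuals. A larger experimental Rg suggests a higher oligomer, a more open assembly or missing tails, while a smaller one suggests a tighter assembly or dissociation. Similar Rg with displaced dips at intermediate q points to subunit arrangement or a mixture. If the misfit is only at high q, allow a constant background and fit the hydration layer.

Also check the chi-squared of the smooth P(r) fit. If that is well above one too, underestimated errors may be inflating your 14.

Should nothing fit, collect SEC-SAXS with MALS, which gives mass independently of shape but averages unresolved species, then try negative-stain EM if the assembly is above roughly 100 kDa. Rigid-body models can fit well and still be wrong, so test any new interface with a mutation.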